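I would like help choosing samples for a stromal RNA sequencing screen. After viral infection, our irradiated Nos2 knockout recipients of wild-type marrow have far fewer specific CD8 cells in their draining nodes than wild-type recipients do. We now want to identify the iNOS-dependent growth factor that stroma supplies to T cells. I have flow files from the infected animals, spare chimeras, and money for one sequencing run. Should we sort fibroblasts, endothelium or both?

Hold the sequencing until you have shown that nodes in the knockout recipients swell after infection. Your screen assumes that T cells arrived normally and then grew poorly. Irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes, including specific precursors, even when intact knockouts trap well. Counts can then fall although the gene normally restrains expansion, and you could be hunting a growth factor that does not exist.

1. Assemble both chimera types and unirradiated mice of both genotypes. If possible, also give each host knockout marrow. Knockout-into-knockout animals test whether the intact phenotype survives transplantation.
2. Split every group into infected and uninfected arms. These separate baselines are the most important addition.
3. Pilot an early harvest, around day 4, before effectors leave. Sample blood and spleen later, when differences may have moved there.
4. From a fixed set of nodes, measure total cells, bystander lymphocytes, and specific cell number and frequency.
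5. Calculate each group's swelling ratio as infected geometric mean cellularity divided by uninfected geometric mean cellularity. Repeat with bystanders. A value near one, when controls enlarge, indicates failed trapping.
6. Model log counts with group, infection and their interaction. Examine the interaction's confidence intervals, since a wide interval cannot establish similar swelling.
7. If trapping is comparable, compare specific counts and see whether intact knockouts shift in the same direction. Normal swelling alone does not guarantee that chimeras represent intact mice.

If the deficit survives these checks, sorting both populations is reasonable, though radioresistant leukocytes also remain candidates. If trapping fails, the stromal role is unresolved, and frequencies will not rescue it. Spend the money on stromal conditional deletion without irradiation, or on cocultures with fixed T cell and dendritic cell inputs, which may exaggerate suppression.

The evidence for this defect is sparse, and impaired vasodilation is only a proposed cause, so let your own swelling ratios decide.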